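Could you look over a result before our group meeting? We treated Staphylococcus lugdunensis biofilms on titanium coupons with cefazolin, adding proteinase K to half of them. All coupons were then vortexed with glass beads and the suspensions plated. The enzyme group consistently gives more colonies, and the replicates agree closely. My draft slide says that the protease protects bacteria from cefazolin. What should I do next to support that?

Hold that slide, because more colonies need not mean more survivors. The protease may be separating aggregates that the beads leave intact, letting cells that once shared a colony each form their own. Such a bias would be very reproducible.

First, repeat with buffer-only and protease-only coupons alongside your two groups, and plate the spent liquid and washes as well. A rise with protease alone points toward dispersal, though growth could contribute.

Second, subtract the protease's log10 effect without cefazolin from its effect with cefazolin, and put a confidence interval on the difference. A value below zero suggests that it actually helps, assuming similar dispersal in both comparisons.

Third, and most decisively, compare the bead suspensions under a microscope. If aggregation differs, wash away the cefazolin and briefly digest half of each sample, controls included. Establish for yourself that counts reach a plateau, that digestion does not harm dispersed cells, and that particles end up equally sized.

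Consider protection only if the excess persists. For the meeting, report higher recoverable CFU, with the effect on killing unresolved.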